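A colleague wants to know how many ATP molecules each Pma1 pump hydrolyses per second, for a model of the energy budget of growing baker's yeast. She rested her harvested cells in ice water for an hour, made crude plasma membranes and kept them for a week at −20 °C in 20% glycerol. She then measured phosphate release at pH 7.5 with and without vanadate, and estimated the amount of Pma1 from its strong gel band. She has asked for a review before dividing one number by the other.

The usual approach assigns all vanadate-sensitive hydrolysis to Pma1, but in these membranes the pump may contribute none of it. An hour without glucose removes roughly 80% of its activity, and frozen storage takes about half or more of the rest, despite glycerol. Other ATPases, sensitive to both vanadate and oligomycin, can supply the whole remaining signal. Inactive Pma1 still stains, so she risks dividing other enzymes' activity by the amount of an idle pump.

She should obtain a new rate as follows.

1. Harvest cells growing on glucose, omit the water rest and assay the membranes that day. Reserve separate portions for protein determination and gels before freezing anything.

2. Size the reactions using nmol phosphate = specific activity × mg protein × minutes. Assuming 100 nmol/min/mg, 10 µg gives 60 nmol in an hour at 30 °C. Use 0–100 nmol standards, with several below 10.

3. Run replicates with no inhibitor, 400 µM vanadate and 40 µM oligomycin. Azide, nitrate and molybdate do not replace the oligomycin wells.

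4. Calculate Pma1 activity as (total − rate with vanadate) − (total − rate with oligomycin). This requires a strain without oligomycin-resistant transporter variants.

5. Test the stored membranes alongside the fresh ones. If their corrected rate lies within replicate scatter, report it as undetectable. Incubating longer also raises the background.

6. Divide the fresh, corrected rate in nmol/min/mg by that preparation's nmol of Pma1 per mg, then by 60, to get turnovers per second.

The model should label this as an apparent turnover at pH 7.5, since Pma1 works best near pH 6. The expected losses rest on limited evidence and may differ with strain, membrane purity or storage at −80 °C. Comparing fresh and thawed portions of her new preparation will show what her own storage costs.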